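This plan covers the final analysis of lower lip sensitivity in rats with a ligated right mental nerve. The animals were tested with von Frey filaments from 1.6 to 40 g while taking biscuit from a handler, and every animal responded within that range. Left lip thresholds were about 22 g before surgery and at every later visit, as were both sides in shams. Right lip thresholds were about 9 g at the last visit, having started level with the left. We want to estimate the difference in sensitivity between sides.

A side difference can mimic hypersensitivity when the uninjured threshold climbs after surgery while the injured one stays put. Here the left lip remained at its baseline throughout, so it is a sound reference and the gap comes from a fall on the right. The filaments also covered the high forces that feeding rats tolerate.

We will proceed with the usual paired analysis. For each rat, we will subtract the left log threshold from the right, report the mean with its 95% confidence interval, and interpret a negative difference as hypersensitivity of the ligated side.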